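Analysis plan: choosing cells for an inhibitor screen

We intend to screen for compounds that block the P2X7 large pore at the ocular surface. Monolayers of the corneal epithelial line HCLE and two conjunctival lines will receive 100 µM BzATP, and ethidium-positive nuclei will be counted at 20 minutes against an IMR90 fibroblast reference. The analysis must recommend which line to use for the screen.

Selection will require uptake of the larger dye TO-PRO-3 as well as ethidium, since the canonical pore should pass both. Under this stimulation, HCLE monolayers reach about the same ethidium-positive fraction as pore-forming fibroblasts, but they start later and their attached cells show no detectable TO-PRO-3. Ranking by the final count could commit the whole screen to a pore we had never demonstrated. The conjunctival lines need their own test, as the finding comes from HCLE.

Each candidate and IMR90 will receive the dyes in separate wells, with vehicle and selective P2X7 antagonist controls. We will image throughout the 20 minutes at 37°C and 5% CO2, then compare percent positive and time to first uptake. Shedding cells will be excluded because they admit TO-PRO-3 even when the monolayer does not. A run is valid only if IMR90 shows antagonist-sensitive uptake of both dyes.

Lines admitting only ethidium will be listed as showing ethidium uptake without detectable TO-PRO-3 entry under these conditions, with pore status unassigned. Only lines with antagonist-sensitive uptake of both dyes will advance.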